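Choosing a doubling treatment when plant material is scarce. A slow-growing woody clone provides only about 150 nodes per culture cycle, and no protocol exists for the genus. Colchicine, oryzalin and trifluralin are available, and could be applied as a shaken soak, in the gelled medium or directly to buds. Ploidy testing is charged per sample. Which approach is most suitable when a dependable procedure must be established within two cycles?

A shaken oryzalin soak is the best starting point. Oryzalin works in many woody genera and is less hazardous than colchicine, while soaking gives even, accurately timed exposure. With 150 nodes, comparing every agent and method would leave too few per treatment.

1. In cycle one, reserve 30 nodes as stock and preculture the rest for about a week to start the buds dividing.
2. Treat 30 nodes each at 5, 15 and 45 µM for 48 hours at about 80 rpm, shaking 30 alongside as solvent controls. Keep DMSO equal and below 1%, and use several flasks per dose so that one contamination cannot remove a treatment.
3. Rinse three times, recover on normal medium and test newly formed leaves after six to eight weeks. If yields are low, test the controls too, since shaking with solvent alone can sometimes give a few polyploids and make an ineffective dose seem to work. To reduce charges, ask the laboratory to pool three shoots per sample, then retest positive pools individually.
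4. In cycle two, repeat the dose giving the most solid polyploids per starting node, choosing the gentler one if results are close. Credit a low yield to oryzalin only if it clearly exceeds the control. Retest earlier positives to exclude chimeras.

If survival is good but doubling is rare, raise the dose or extend the soak to four days, and subculture any mixoploids to recover solid shoots. If submersion damages the controls, use about 5 µM in gelled medium for two weeks. Colchicine at 0.05 to 0.1% for 24 to 48 hours is the fallback agent, while direct bud treatment suits clones that grow poorly in culture.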